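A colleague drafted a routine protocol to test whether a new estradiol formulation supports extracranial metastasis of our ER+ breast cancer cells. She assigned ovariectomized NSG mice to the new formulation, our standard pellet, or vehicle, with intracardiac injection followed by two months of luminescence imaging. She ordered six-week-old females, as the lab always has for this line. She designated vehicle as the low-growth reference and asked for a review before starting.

The order is for six-week-old females, which matches the hosts in which the lab knows this line. That makes vehicle a sound low-growth reference. Had she used animals more than a year old, the vehicle group might have developed substantial disease throughout the body despite having no ovaries, and the expected contrast could have shrunk. These animals will remain young adults until the last scan, so the protocol can proceed as drafted.

She should randomize the treatments, keep acquisition settings consistent, and plot each animal's body signal against time, using a tumor-free mouse to establish background. The head should be measured separately, since some ER+ lines colonize the brain even in young, unsupplemented hosts. Imaging the excised organs will show which sites are involved.

The usual interpretation then applies. Greater growth with the standard pellet than with vehicle shows that the assay worked. Greater growth with the new formulation than with vehicle shows that it supports metastasis in this model. Her question requires neither an older cohort nor extra animals to cover deaths from aging.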